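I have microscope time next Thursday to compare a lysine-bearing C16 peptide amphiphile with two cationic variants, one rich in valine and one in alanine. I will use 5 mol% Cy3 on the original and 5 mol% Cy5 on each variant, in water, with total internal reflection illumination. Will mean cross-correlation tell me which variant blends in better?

That alone won't do it. In such fibers, trading the dyes between monomers changes the correlation's mean and distribution, even at your loading. Before ranking images, compare both assignments across several independent, side-by-side preparations, looking for a shift clearly beyond the variation among repeats.

Use Thursday to see whether the peptides share fibers. Rank them qualitatively with unlabeled samples, where mixing is suggested by circular dichroism near 220 nm departing from the composition-weighted pure signals, and by the monomers' hydrogen/deuterium exchange kinetics converging relative to pure fibers. Choose your variant that way.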